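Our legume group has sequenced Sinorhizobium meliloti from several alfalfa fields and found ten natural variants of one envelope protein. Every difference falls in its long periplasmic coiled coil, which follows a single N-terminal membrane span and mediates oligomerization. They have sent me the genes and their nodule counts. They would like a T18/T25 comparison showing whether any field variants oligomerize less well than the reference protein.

Before ordering primers, I should ask which construct would let a weak variant look weak. Complete genes would give the correct topology, yet I could get ten equally blue spots with real differences buried underneath. High local concentration in the bilayer and bridging by other proteins are both possible reasons.

So the forward primer belongs at the periplasmic edge of the membrane span. I'll keep everything downstream, especially the start of the coil, and supply no export signal. I want this fragment to stay in the cytoplasm. Each variant gets paired with itself, using N-terminal T18 and T25 tags. Complete versions can run in parallel, but the fragments will decide my shortlist.

I must check that folding needs no periplasmic disulfide or cofactor, and that the reference fragment clearly outperforms empty vectors. Negatives will need an immunoblot. Since the precedent is only qualitative and limited to one protein, I'll also crosslink full-length versions of some weak and some normal variants in cells. Any effect on nodulation is a separate question, because looser association need not mean lower activity.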